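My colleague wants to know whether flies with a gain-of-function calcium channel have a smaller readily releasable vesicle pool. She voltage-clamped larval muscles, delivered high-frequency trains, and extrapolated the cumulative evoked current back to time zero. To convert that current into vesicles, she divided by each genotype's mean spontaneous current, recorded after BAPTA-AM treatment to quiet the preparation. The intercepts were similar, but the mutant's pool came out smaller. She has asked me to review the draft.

The apparent deficit could come entirely from the divisor. Chelating calcium, like adding tetrodotoxin, removes giant events but can leave mutant minis enlarged, probably by multivesicular release. That would shrink the calculated pool.

She should take untreated preparations and reduce calcium for each genotype until approximately 80% of well-suprathreshold stimuli fail. With about 100 successes, the first nonzero amplitude peak gives the single-vesicle current. Each intercept should be divided by that, at matching holding potential. Because the explanation is indirect, she should verify that the peak holds at still lower calcium before claiming any pool difference.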